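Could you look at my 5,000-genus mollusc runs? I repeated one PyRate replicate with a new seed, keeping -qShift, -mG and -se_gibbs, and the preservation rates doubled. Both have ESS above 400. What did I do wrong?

Probably nothing beyond pairing -mG with -se_gibbs, which can give false convergence on large datasets, likely through poor mixing. An ESS of 400 only shows good mixing within the region a chain has visited, so trust neither run yet.

First confirm that -j and the shift file were identical, then overlay the posterior, alpha and q traces in Tracer. Flat traces at different levels suggest stuck chains, especially if alpha differs, since stronger heterogeneity can offset a higher mean q. A step or drift means at least one mean includes unconverged samples. If only a few sparse intervals differ, merge them with their neighbours.

Next, drop -mG, keep -se_gibbs and run four or five seeds on that replicate. Check that q agrees bin by bin, then do the same across age replicates before pooling. Without -mG, Gibbs should closely match the default sampler, which you can confirm on a subset. State that the model now ignores preservation differences among genera.

If those matter, say between aragonitic and calcitic shells, analyse the major classes separately with -mG and the default sampler, or try -restore_mcmc without -se_gibbs, though that may be very slow. Keep both flags only if much longer independent runs agree, as jumps can come very late.

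If disagreement persists, report it as unresolved. Don't average the runs or choose on posterior height alone, and compare their origination and extinction curves, which may differ much less than q does.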